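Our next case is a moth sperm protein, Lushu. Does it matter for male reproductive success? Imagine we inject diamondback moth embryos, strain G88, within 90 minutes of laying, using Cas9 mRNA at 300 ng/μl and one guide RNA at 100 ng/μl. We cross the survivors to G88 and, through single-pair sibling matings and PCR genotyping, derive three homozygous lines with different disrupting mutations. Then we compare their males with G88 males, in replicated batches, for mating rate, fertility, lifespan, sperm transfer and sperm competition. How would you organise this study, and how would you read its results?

If this study gave a convincing but wrong answer, the cause would be something all three lines share, besides losing Lushu, that G88 lacks. Genotyping Lushu and repeating batches would not reveal it.

One candidate is an off-target mutation, since every line comes from the same guide. To mimic a consistent phenotype, though, a second site would have to be disrupted in each founder, survive the outcross, persist at high frequency in each line and affect male reproduction. An unlinked mutation segregates independently of the allele you select, so that sequence is unlikely with a reasonably specific guide. A closely linked site or a near-identical paralogue is the exception, and a genome search followed by sequencing of the best matches covers it.

The other candidate is inbreeding, because only the mutants pass through sibling matings. That can reduce fertility, but G88 is a long-established laboratory strain, and a few more generations are unlikely to produce the same large, specific defect three times. It matters mainly for small differences, so keep wild-type relatives from the same crosses for comparison.

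I would go ahead, taking the lines from separate founders and confirming loss of the protein. Pair age-matched virgin males with virgin G88 females, recording mating separately from egg number and hatch among mated pairs. Count transferred sperm just after copulation and stored sperm later, and measure lifespan under matched mating conditions. For competition, mate females to mutant and G88 males in both orders, confirm both matings and genotype the offspring.

A defect shared by all three lines can reasonably be attributed to Lushu, whereas one confined to a single line suggests background. Normal mating and transfer with reduced hatch points to sperm storage or function. A paternity loss beyond that expected from single-mating fertility indicates a competitive role, and no differences would mean Lushu is largely dispensable under these conditions.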